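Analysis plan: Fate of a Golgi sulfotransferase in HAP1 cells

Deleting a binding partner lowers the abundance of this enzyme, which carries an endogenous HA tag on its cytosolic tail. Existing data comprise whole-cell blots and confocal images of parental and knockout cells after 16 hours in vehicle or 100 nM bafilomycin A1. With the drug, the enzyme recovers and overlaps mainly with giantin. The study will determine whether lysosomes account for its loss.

Sixteen hours of bafilomycin is long enough to trap cargo in the Golgi, apparently by impairing export. Overlap with giantin will therefore not count against lysosomal turnover.

The primary analysis will use lysosomes magnetically isolated without bafilomycin. There will be four groups: parental and knockout cells, each either untreated or exposed to E64d, leupeptin and pepstatin A for 24 hours. Fractions must pass checks for Golgi and endoplasmic reticulum carryover.

For each group, we will calculate HA signal divided by LAMP2 signal, separately for intact enzyme and fragments. Uncropped, long-exposure blots will be used to seek tail-bearing stubs, which can persist when lysosomal staining is undetectable. Untagged cells will establish background.

Delivery will be supported by a knockout excess accompanied by fragments, or by an excess that emerges with inhibitors. Untreated knockout values below parental values will not exclude it, because ongoing digestion can produce that result. All four groups will also be stained for HA and LAMP2.

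Inhibitor responses differ among cell lines, so failure to detect accumulation will be reported as inconclusive.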